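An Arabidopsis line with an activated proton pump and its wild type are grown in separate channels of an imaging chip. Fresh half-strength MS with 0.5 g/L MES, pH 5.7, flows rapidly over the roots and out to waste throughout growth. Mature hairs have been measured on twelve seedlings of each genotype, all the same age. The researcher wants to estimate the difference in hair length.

A hair's final length depends on both its genotype and the solution around it. To a first approximation, the observed difference is D = G + s × ΔpH, where G is the genotype effect at equal medium pH, s is the length gained per pH unit, and ΔpH is the mutant's surrounding pH minus the wild type's.

On still agar with 0.5 g/L MES, acid accumulates around roots with activated pumps. The second term becomes negative and can outweigh a positive G, which is why such plates need companions containing 10 mM MES.

Here, rapid flow carries exported protons to waste and supplies both genotypes with the same fresh solution. ΔpH is effectively zero, so D estimates G, and an additional buffer condition is unnecessary.

Proceed with the ordinary comparison. Average the hairs within each seedling, then subtract the wild-type mean from the mutant mean. The standard error is √(v₁/12 + v₂/12), where each v is the variance among one genotype's seedling means. Report D with a Welch confidence interval.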